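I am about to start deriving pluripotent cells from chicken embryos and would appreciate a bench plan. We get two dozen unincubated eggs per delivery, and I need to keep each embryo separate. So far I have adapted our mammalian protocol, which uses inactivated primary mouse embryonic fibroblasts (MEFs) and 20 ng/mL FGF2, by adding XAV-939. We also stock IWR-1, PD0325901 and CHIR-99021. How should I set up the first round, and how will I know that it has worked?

The usual approach is to keep the MEFs and adjust the supplements until colonies appear, but in this medium the MEFs are the main obstacle. Most chicken blastoderm cells differentiate on them, even with two WNT inhibitors, so a delivery might yield only two or three cultures. On the STO mouse fibroblast line, you can expect colonies from most embryos. Obtain STO before doing anything else.

1. Grow the STO in DMEM containing 10% fetal bovine serum.
2. Expose them to mitomycin C at 10 µg/mL for two hours. Wash well and freeze enough for both seeding and passaging.
3. On the day before dissection, thaw them into 24-well plates coated with 0.1% gelatin.
4. Isolate the area pellucida from each stage X embryo, break it up by gentle pipetting, and give it a well of its own.
5. Add your IWR-1 alongside the XAV-939, and cut FGF2 to 4 ng/mL. Your present dose would make the cells harder to passage. Leave PD0325901 and CHIR-99021 in the freezer, as either one reduces colony formation.
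6. Replace the medium every day. At two to three days, treat with Accutase for five to seven minutes and move the cells onto new STO in 12-well plates.
7. Count embryos that produce flat colonies with large nuclei and prominent nucleoli, and divide by the number seeded.
8. Confirm SSEA-1 staining, measure POUV, SOX2 and NANOG against fresh blastoderm, and check that embryoid bodies form ectoderm, mesoderm and endoderm.

Use the first delivery to test your feeder batch and inhibitor doses, because these conditions have not been widely validated. If most wells differentiate, examine the feeder before reaching for more FGF2.

Schedule your experiments early. The cells will probably express pluripotency genes below blastoderm levels and persist for only several passages. Passing these checks also does not establish that they can contribute to the germline.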